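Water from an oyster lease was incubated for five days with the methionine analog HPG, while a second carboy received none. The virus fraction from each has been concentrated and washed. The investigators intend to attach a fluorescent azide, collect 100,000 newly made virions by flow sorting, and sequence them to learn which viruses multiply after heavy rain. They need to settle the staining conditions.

Most people would click for 15–30 minutes, as they would for cells. Consider, however, where the signal comes from. A particle with N accessible HPG residues, of which a fraction f has reacted, is detected only if N × f × brightness per dye exceeds the background spread.

A cell has such a large N that partial reaction suffices. A virion has little protein, so we must raise f without raising background.

Raising f calls for time, so react for six hours, in darkness at room temperature. The catalyst must survive that long, and oxygen consumes Cu(I), so bubble every solution with argon and cap with minimal headspace. Supply 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Background probably comes partly from sticking dye, so use just 0.1 µM AF647-picolyl-azide. DNA treated this way can still be amplified and sequenced.

Wash, then gate against the untreated carboy's particles, clicked equally long. This argument fixes no optimal duration, so compare 30 minutes with six hours on both concentrates at unchanged instrument settings.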